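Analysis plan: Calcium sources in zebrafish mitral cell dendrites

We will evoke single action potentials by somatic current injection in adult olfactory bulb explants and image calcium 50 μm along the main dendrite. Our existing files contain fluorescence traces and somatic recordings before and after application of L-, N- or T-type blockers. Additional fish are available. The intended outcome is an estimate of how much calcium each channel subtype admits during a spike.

We will interpret 1 − drug/control as a channel's approximate share only if block is selective and the dendritic spike is unchanged, which somatic recordings cannot establish. In proximal apical dendrites of mouse layer-5 pyramidal neurons, ML218 plus NNC 55-0396 shrinks the spike, probably inflating the T-type estimate. N-type block widens it through lost BK potassium channel activation and raises calcium. Results differ between laboratories, so both effects need checking in zebrafish.

1. For each blocker, we will image voltage at the calcium site at 20 kHz under identical drug delivery, averaging about four trials in each of 8–10 cells.
2. We will compare heights, align peaks and subtract control from drug traces. Differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak will be judged against prestimulus noise.
3. If calcium rises or the spike widens early, we will apply 1 μM iberiotoxin, confirm BK block, add the calcium blocker and calculate 1 − (signal with both)/(signal with iberiotoxin). This describes the broadened spike.
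4. If the spike shrinks, we will report the share as unresolved and try a chemically unrelated blocker.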